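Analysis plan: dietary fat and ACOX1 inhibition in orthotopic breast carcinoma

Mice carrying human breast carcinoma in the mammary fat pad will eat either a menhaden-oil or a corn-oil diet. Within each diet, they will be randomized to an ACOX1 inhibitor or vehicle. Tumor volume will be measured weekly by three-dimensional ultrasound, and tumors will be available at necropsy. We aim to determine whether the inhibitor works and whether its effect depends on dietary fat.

**Primary endpoint.** Efficacy will be judged by viable cancer burden in whole histological sections. On a fish-oil-rich diet, ACOX1 inhibition can remove cancer cells while fluid, necrosis and possibly stroma maintain the tumor's outline. Even an accurate ultrasound volume could therefore miss the response. Evidence for this is limited, so we will examine composition directly. Volume will serve for randomization, growth curves and humane limits.

**Collection.** All arms will be harvested after equal treatment time, whether or not their curves separate. Each tumor will be photographed, weighed, bisected, drained by a uniform procedure and reweighed. The weight lost will be recorded as fluid.

**Histology.** Complete cross-sections will be gently fixed, embedded in paraffin and cut at three or more evenly spaced levels. Each level will be stained for pan-keratin, vimentin and nuclei, with adjacent H&E to map necrosis.

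**Scoring.** A blinded analyst will apply fixed thresholds to entire scanned sections, since choosing well-preserved fields would omit the regions that responded. Debris can retain keratin, so only keratin-positive cells with intact nuclei outside necrosis will qualify. Skin will be excluded, and vimentin-positive, keratin-negative stroma will be scored separately.

**Calculation.** Viable fraction is viable cancer-cell area divided by total tissue area. The denominator includes necrosis and stroma but omits tears and drained cavities. Each mouse contributes one value:

Burden = viable fraction × drained weight.

Both components will be reported. We will model log burden on diet, drug and their interaction, and estimate the drug effect within each diet.

**Quality control.** Automated scores will be checked against manual annotations in all four arms. Tissue loss will be tabulated by arm, because rejecting torn sections could exclude the strongest responders. Wherever ultrasound and burden disagree, we will assess whether fluid, necrosis or stroma accounts for the difference.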